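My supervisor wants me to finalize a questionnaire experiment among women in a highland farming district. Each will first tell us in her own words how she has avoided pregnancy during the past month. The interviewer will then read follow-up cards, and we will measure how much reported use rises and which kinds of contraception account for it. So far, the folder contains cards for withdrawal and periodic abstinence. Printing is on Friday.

Those two cards would build the answer into the design. I need one for every method, read to every woman who has not mentioned it, including apparent nonusers. Clinic methods get omitted too, and implant and injectable reports can double in some communities once they are named.

I will record both rounds separately and compare weighted percentage-point gains. Counting every method, modern gains may rival traditional ones. Counting only each woman's most effective method, I expect them to lead. Since the evidence is mixed, I will pilot the full deck here first.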